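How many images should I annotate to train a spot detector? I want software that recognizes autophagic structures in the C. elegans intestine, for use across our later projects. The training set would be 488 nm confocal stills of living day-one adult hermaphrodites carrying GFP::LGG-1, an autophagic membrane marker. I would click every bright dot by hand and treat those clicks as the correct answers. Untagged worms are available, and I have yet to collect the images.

Green images of the adult worm intestine contain autofluorescent granules as well as GFP, so your clicks would teach the detector to accept both. More annotation won't correct that. In day-one adult hermaphrodites, brief fixation in 95°C water removes most visible gut autofluorescence at 488 nm, while LGG-1 fusions retain their brightness and position.

Confirm this with about five live and five fixed worms each from your tagged and untagged strains. Omit levamisole when heating, as it can distort nuclei. Try about 1 ml of preheated water for a few seconds to a minute, cool promptly, and image all groups that day with identical acquisition and display settings. If untagged guts darken and LGG-1 looks unchanged away from granules, annotate fixed worms, adding images until performance on held-out animals levels off.

"Does anyone know why heating gets rid of the glow?"

No, the reason is unknown. Your decision rests on what the comparison shows, so once it passes, train on fixed worms and prepare later samples the same way.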